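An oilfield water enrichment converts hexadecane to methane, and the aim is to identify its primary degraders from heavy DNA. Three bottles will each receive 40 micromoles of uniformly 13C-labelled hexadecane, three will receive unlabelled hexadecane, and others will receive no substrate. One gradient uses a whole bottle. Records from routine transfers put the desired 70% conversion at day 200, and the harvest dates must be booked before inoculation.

Book the labelled harvests later and further apart than the controls, then compare bottles at equal conversion. This follows from how heavy DNA forms.

Degraders build labelled DNA as they consume alkane, so labelling follows conversion. Each mole of hexadecane can yield 12.25 moles of methane, which here gives:

Conversion = (micromoles of methane − micromoles in the substrate-free bottle) / 490.

Suppose controls reach the target at time T and labelled bottles at kT. A common date assumes k = 1, which seems reasonable because carbon kinetic isotope effects are only a few percent. Yet growth on fully labelled hexadecane can run many weeks late, with k around 1.5. Harvesting at T would then yield scant heavy DNA from a community at an earlier stage.

The evidence is limited and the cause unknown, so bracket k. Labelled harvests at 1.05T, 1.4T and 1.7T fall on days 210, 280 and 340. Controls are more predictable and need only 0.9T, T and 1.15T, or days 180, 200 and 230. Measure methane before extraction, pair the closest conversions, and let those timings replace these provisional multipliers next time.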